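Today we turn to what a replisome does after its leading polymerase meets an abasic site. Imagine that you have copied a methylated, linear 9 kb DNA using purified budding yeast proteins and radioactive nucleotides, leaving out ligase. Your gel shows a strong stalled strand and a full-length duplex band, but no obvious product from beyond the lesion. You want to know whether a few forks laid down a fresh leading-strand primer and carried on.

You would naturally cut just past the lesion and call the uncut molecules gapped restart products. However, lagging-strand daughters can survive a cut 20 nucleotides out, and they pass tests for downstream duplex too. Restart gaps can exceed 85 nucleotides, so spread three sites from 20 to 85. Digest full-length DNA with DpnI, adding enzymes from the nearest outward, and run native then denaturing dimensions. Stop when Okazaki fragments vanish while stalled and restart strands remain. You will miss shorter gaps, and the distances rest on one system, so let those strands guide you.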